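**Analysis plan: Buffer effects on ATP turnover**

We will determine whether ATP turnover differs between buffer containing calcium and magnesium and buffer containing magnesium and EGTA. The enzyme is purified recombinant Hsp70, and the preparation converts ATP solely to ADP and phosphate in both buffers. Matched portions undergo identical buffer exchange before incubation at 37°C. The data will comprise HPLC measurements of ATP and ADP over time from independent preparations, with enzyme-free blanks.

The standard analysis treats ADP accumulation as ATPase activity, which fails if the sample also consumes ADP. In nucleotidase mixtures released from bladder lamina propria, for example, EGTA with magnesium can raise ADP both by accelerating its formation and by preventing its breakdown. Evidence across laboratories is inconsistent, and anyone using such mixtures should check each substrate separately.

Our preparation performs a single reaction that ends at ADP. We will therefore use the standard analysis without an ADP-only series.

For each sample, we will calculate percent conversion as 100 × ADP / (ATP + ADP) and subtract the corresponding blank. Routine chromatogram review will confirm that total nucleotide is conserved. We will fit the early linear portion of each curve and multiply the slope by the starting ATP concentration / 100 to obtain the rate. Dividing by enzyme concentration gives turnover.

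We will report the ratio of turnover between buffers, paired by preparation, with its 95% confidence interval. Faster ADP accumulation will be interpreted as faster ATP hydrolysis.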